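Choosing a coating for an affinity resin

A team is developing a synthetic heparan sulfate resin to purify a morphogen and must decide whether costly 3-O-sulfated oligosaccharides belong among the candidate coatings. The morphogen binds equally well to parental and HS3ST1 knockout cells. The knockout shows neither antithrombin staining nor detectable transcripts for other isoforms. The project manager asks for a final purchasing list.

Cells can retain most of their 3-O-sulfation despite negative transcript and antithrombin tests, because transcripts do not measure products and antithrombin recognizes only some motifs. Equal binding therefore excludes only a need for HS3ST1-dependent, antithrombin-binding sites. Keep other 3-O-sulfated candidates, each paired with a counterpart lacking that sulfate. Retention is little studied, so before trimming the list, digest heparan sulfate from both genotypes with heparin lyases I and II and quantify disaccharides and tetrasaccharides by LC-MS/MS against carbon-13-labeled standards. Any motif that persists or goes unmeasured could still be the one the morphogen needs.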